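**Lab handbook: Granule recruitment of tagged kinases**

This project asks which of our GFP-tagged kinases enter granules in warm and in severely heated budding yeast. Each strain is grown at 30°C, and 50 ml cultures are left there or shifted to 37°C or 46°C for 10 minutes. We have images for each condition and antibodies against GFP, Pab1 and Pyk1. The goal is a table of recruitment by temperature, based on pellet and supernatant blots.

1. Halve every culture as treatment ends, including the control, and harvest one half natively. This half reveals only associations that withstand lysis, so alone it can make recruitment seem exclusive to 46°C.
2. **Add 0.7 ml of 37% formaldehyde to the remaining 25 ml, giving 1%, and leave it in ice water for 1 hour.** Quench with 0.1 M glycine, harvest and wash. Fixing intact cells can preserve delicate associations formed at 37°C.
3. Bead-lyse both halves at 4°C. Remove debris at 2,000 × g, then collect granules at 10,000 × g, spinning cold for 10 minutes each time.
4. Heat the fractions in sample buffer at 95°C for 20 minutes to reverse crosslinks, then blot.
5. Divide pellet signal by supernatant signal. Require an increase over similarly handled 30°C cells, with Pyk1 remaining soluble, because formaldehyde can trap bystanders.
6. Score kinases with foci and fixation-dependent enrichment as probably labile. Pelleted Pab1 never validates a native negative, since it can persist while a kinase escapes.

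Support for this recovery comes from one protein, so check each kinase against its images.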